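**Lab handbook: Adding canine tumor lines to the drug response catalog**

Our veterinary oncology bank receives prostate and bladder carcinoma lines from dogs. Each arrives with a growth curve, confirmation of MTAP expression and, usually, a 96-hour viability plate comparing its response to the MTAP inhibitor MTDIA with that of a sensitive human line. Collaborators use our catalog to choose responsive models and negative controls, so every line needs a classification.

1. **Schedule 12 or more days of exposure with added methylthioadenosine (MTA) before listing any line as negative.** Cells showing nothing at four or even six days can be inhibited at nanomolar doses by day 12. A successful human control verifies the reagents but cannot set the duration for another line.

2. **Prepare a broad MTDIA titration from roughly 1 nM at 0, 10 and 20 µM MTA.** Give each level its own control without inhibitor. The drug is thought to work partly through MTA buildup, and cultured cells lose MTA to the medium. Even a twofold change in the supplement can greatly alter apparent potency.

3. **Feed with fresh medium and both compounds every 48 hours.** This maintains exposure and nutrients.

4. **Count a small sample for viable cells every fourth day, and transfer the rest to larger vessels.** Confluent controls stop growing and conceal inhibition. Record the fraction carried forward.

5. **Calculate the absolute IC50 on days 4, 8 and 12.** Divide each total by the product of the fractions previously carried forward, so that sampling losses do not count as drug effects. Then locate the dose at which the corrected total is half that of the corresponding MTA-only control.

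6. **Continue while the IC50 is falling, and rerun inconsistent conditions.** Intermediate values can jump around. The twelve-day guideline has a narrow basis in human prostate cells, so establish when canine values level off.

7. **Enter duration and MTA concentration beside every IC50.** Mark flat arrival plates "unresolved." Distribute a line as a negative control only if it remains unaffected for the whole course, because collaborators will build experiments on that label.

8. **Treat a day-4 MTAP blot as optional.** Rising protein may explain a delay, but the link is unproven and cannot classify a line.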